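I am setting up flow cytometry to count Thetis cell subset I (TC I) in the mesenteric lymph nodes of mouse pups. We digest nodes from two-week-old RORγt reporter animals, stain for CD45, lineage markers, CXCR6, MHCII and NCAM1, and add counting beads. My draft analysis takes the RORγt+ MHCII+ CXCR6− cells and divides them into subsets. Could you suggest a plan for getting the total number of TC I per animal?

A count from that draft would be roughly half the true total. TC I express the least RORγt of the Thetis subsets, so many give no reporter signal and are discarded before you divide the subsets. RORγt-Cre fate mapping also leaves most of those cells unlabelled.

Start instead with live, single CD45+ cells. Remove anything positive for TCRβ, TCRγδ, CD19, B220, NK1.1, CD88 or Ly6C, or high for Siglec-F. Keep the CXCR6− MHCII-high cells, then select NCAM1+ cells against a fluorescence-minus-one control to separate TC I from conventional dendritic cells. Count that whole gate, whatever its RORγt signal.

Total TC I equals gated events × (beads added ÷ beads acquired) ÷ fraction of the sample stained.

Only then display the reporter, taking its threshold from a reporter-free mouse. Expect half or slightly more to be positive. If almost all are, look for a leftover RORγt gate upstream. Report the total and both reporter fractions for each pup, and validate the gate before applying it to other ages, other tissues or inflamed nodes.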